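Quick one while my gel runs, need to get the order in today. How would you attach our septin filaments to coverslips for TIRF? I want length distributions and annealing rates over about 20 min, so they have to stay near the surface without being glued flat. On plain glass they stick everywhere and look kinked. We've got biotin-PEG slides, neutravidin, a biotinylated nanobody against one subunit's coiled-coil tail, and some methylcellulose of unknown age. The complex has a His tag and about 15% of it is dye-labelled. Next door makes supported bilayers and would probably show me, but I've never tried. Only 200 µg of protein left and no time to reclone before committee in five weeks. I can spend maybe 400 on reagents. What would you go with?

I'd use your biotin-PEG slides without neutravidin and hold the filaments near the surface with methylcellulose, leaving them free to diffuse and anneal. Order fresh 4000 cP methylcellulose, plus casein, Trolox, glucose oxidase and catalase if you lack them. That should fit your budget.

Make a 1% stock, allowing it to dissolve overnight in the cold. Block chambers with 1 mg/mL casein for 10 minutes, then dilute septin from high salt into imaging buffer with 50 to 100 mM KCl, glucose and scavengers. Start at 0.1% methylcellulose and try 10, 30 and 100 nM complex. Go to 0.2% if filaments drift out of view, or lower it if they bundle, which shows as jumps in brightness. Seal the chamber and image every 5 to 10 seconds. Crowding affects annealing rates, so keep it constant.

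If filaments move too much to measure, add sparse nanobody tethers through neutravidin, starting near 0.1 nM nanobody. These suit length snapshots but can slow annealing. If sticking persists, ask next door for help with a DOPC bilayer containing 1 to 2% Ni-NTA lipid, which gives mobile anchors for your His tag.

Protein shouldn't limit you, since a 20 µL chamber uses under 1 µg. Freeze single-use aliquots, and spin each in high salt before use to remove aggregates.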